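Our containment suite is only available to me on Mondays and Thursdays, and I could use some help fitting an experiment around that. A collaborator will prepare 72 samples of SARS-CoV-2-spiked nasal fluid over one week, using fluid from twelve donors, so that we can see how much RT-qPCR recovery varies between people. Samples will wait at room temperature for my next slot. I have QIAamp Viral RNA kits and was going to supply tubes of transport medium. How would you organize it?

SARS-CoV-2 RNA in spiked nasal fluid is stable for three days at room temperature in water containing proteinase K, when extracted with the kit you have. The dilute enzyme itself stays active in plain water for at least 19 days, on the bench or at 4°C, so you can supply it already in the tubes. With ordinary transport medium, you would have to open each unheated sample to add enzyme for digestion.

1. Just before the week starts, dissolve 32 mg of proteinase K in 80 mL of water to give 0.4 mg/mL. Put 1 mL in each tube, which leaves you eight spares. Use plain water, since the enzyme loses some activity within three weeks at room temperature in Tris/EDTA/Tween/DTT buffer.

2. Have your collaborator add each sample, close the tube and write the date and time on it. Spread each donor's samples across your sessions so that batch differences don't look like donor differences.

3. Keep every wait within three days. This is the step your calendar threatens, because Thursday to Monday is four days and falls outside the established window.

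4. In the suite, heat the unopened tubes at 37°C for 30 minutes, followed by 75°C for 30 minutes. That treatment removes detectable infectivity from cultured SARS-CoV-2 whether or not enzyme is present. It is unvalidated for tubes containing nasal fluid, so continue handling yours as infectious until your facility confirms inactivation.

5. Extract 140 μL from each tube, elute in 40 μL and run equal volumes by RT-qPCR. Proteinase K water also permits direct addition to a reaction, but purified, concentrated RNA gives you better sensitivity for comparing donors.

Ask your collaborator to prepare half the samples on Tuesday for your Thursday slot and the other half on Friday afternoon, and process that second set first thing on Monday morning.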